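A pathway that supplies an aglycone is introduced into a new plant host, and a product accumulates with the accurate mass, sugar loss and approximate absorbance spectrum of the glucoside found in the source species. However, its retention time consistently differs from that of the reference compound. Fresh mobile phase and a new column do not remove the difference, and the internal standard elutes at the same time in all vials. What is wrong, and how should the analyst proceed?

Most likely nothing is wrong with the chromatography, and the new host has made an isomer of the expected glucoside. The pathway supplies only the aglycone, so the host's glycosyltransferases decide which sugar is attached and where. Accurate mass and sugar loss cannot distinguish the resulting products. For example, Nicotiana benthamiana expressing only CYP76AD1 and DODA1 may make gomphrenin I, the 6-O-glucoside of betanidin, rather than beet's 5-O-glucoside, betanin. Both give m/z 551 and absorb near 538 nm, so tell them apart by retention time against both standards.

First, mix extract and reference in similar peak amounts and inject them together. A single sharp peak suggests that the matrix or injection solvent caused the shift, which can spare an internal standard eluting elsewhere. In that case, dilute in starting mobile phase or clean up by solid-phase extraction. Two peaks establish different compounds, with three main possibilities:

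- Glucose is attached at another position, which is likeliest if the aglycone has several available groups. Overlay the absorbance spectra and compare fragment ratios at the same collision energy. If there is a carboxyl group, try mild alkali, which cleaves glucose esters but generally spares ordinary glucosides.
- The sugar is another hexose, usually galactose, which also gives a loss of 162. Hydrolyse the isolated peak and compare the sugar with standards. Beta-glucosidase digestion is only suggestive, because preparations often have side activities.
- The aglycone itself is an isomer, such as a cis form or an epimer. Hydrolyse product and reference side by side, enzymatically if possible, and compare the released aglycones. Matching aglycones point back to the sugar or its position.

I would do that paired hydrolysis straight after the co-injection, then run any available isomer standards. Include an empty-vector extract to exclude a native metabolite, and a source-species extract to verify the reference. If the identity remains unresolved, purify around a milligram for NMR, using HMBC to locate the linkage. Until then, report it as a hexoside of the putative aglycone, quantified in reference equivalents.

If the original glucoside is required, co-express the source species' glycosyltransferase or another with the right regioselectivity. Should the unwanted isomer persist, silence or knock out the competing host enzyme.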